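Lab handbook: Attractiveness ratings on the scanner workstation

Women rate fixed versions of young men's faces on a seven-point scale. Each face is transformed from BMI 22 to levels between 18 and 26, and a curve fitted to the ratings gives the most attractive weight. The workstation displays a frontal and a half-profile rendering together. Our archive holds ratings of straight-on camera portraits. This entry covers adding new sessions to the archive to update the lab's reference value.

1. Keep one reference value for portraits and another for renderings. Two-view 3D tends to put the preferred weight about one and a half BMI units higher, so a merged value would partly reflect how many sessions used each display.

2. Predict new sessions from records in the same format, even if other volunteers supplied them. Changing between similar raters, or rebuilding the transform from other men, matters much less.

3. Link the two series by having one panel rate both formats in randomized blocks. Average each rater's rendering peak minus her portrait peak. Pairing removes stable differences in taste.

4. Until then, use portrait peak + 1.4 for planning only. This allowance derives from sparse evidence on adjusting young white men's faces and needs checking with rating scales.

5. Test each series against 22 before reporting a preference for thinness, because it may hold only for portraits.

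6. Add front-only renderings if you need to distinguish viewpoint from rendering. The reason for the gap has not been established.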